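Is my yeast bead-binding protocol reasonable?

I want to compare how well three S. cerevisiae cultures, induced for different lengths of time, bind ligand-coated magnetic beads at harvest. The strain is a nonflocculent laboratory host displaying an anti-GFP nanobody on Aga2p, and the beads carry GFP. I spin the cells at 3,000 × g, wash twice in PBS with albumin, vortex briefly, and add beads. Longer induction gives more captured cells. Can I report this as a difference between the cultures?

Counts like yours arise when displayed proteins meet ligand on a bead and form enough bonds to survive collection. They depend on the fraction of cells displaying protein, the number of copies per cell, the affinity, and the mixing conditions.

Preparation can add to that list when the surface protein is activated by force. Als adhesins such as Als5p are thought to cluster through amyloid-forming segments, and merely pelleting and resuspending such cells can raise binding well above its level in culture. They need to be grown in buffered medium and assayed directly. Your binding comes from a nanobody on Aga2p, which has no such activation mechanism. Keep washing, since it evens out pH and removes shed nanobody that could occupy the beads.

1. Measure each culture's density and take equal numbers of cells.
2. Pellet and wash twice as you do now, then resuspend in equal volumes of PBS with albumin. Vortex briefly to disperse the cells.
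3. Set up triplicate tubes with the same amount of beads from one batch. Include empty-vector cells with GFP beads, and displaying cells with blocked beads lacking GFP.
4. Mix all tubes at the same speed and temperature for the same time. Use a cell dilution series to choose an input that does not saturate the beads.
5. Collect the beads on the magnet and wash each tube identically.
6. Release the cells in 1 M NaOH for twenty minutes, remove the beads, and convert OD600 to cell number using a calibration made under the same conditions.
7. Subtract the count on beads lacking GFP and divide by the number of input cells. Repeat with independent inductions, and calculate uncertainty across those.

If the trend holds and the controls stay low, you can report that longer induction improves capture. Staining for the displayed protein will help show whether increased display explains it.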